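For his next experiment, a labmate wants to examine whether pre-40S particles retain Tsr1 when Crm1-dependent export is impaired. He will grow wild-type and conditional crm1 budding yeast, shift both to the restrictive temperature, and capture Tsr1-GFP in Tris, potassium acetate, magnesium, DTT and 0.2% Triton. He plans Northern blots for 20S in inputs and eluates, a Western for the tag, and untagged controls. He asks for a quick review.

Seeing Crm1 and this buffer in one proposal prompts a check of what is on the beads. When Crm1 is the bait, these conditions can give no detectable pre-ribosomes, including its known cargoes, and the complete phosphate/NP-40 buffer is then the first alternative to try. Here Crm1 enters only through the genotype. The bait is Tsr1, which recovers its pre-rRNA in the standard Triton buffer, and nothing in the readout requires Crm1 to stay attached during the washes.

The conditions are thus appropriate, and their magnesium helps to keep the particles together. He should shift the strains for the same length of time, load equal amounts of extract, and handle all the beads in one session. After subtracting untagged background, he should calculate 20S per unit of captured Tsr1 for each strain.

The input lanes deserve attention, because impaired export can change the amount of 20S in the cell, and he should read any difference between eluates in that light. His design already includes them. I would approve the plan with the buffer as written.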